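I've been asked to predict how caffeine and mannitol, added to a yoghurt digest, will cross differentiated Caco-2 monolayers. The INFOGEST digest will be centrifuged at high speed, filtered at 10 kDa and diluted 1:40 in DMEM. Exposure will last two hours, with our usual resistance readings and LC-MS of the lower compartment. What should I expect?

I'm putting an aggressive mixture on the very cells that make the measurement. If it injures them, I'll record the injury as biology. With 10 kDa filtrate at 1:10, resistance can collapse despite normal MTT viability, and leakage looks like absorption. Other labs get mixed results, so at that strength I'd check the barrier and favour 3 kDa.

But injury needs a sufficient dose, and mine is a quarter of that. At 1:40, even digest that has only been centrifuged at high speed is tolerated, and filtering removes still more material.

I'll therefore run the protocol as written, with the resistance readings we always take as my check. I expect an intact barrier, with caffeine passing readily through the cells and very little mannitol passing between them.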